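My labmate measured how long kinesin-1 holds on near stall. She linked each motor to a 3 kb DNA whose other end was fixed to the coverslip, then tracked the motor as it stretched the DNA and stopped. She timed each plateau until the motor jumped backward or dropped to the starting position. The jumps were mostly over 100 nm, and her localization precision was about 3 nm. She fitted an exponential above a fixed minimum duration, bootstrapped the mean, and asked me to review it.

Timing events and fitting an exponential is the standard approach, and its weakness is that unseen rebinding can join several attachments into one. That is a concern when a motor trails long, free DNA. Slow diffusion keeps the detached motor nearby, and kinesin-1 runs may lengthen by roughly 35-50% despite negligible drag, although the mechanism is inferred.

Here the DNA is fixed to the coverslip and stretched throughout each plateau. When the motor lets go, recoil pulls it backward. Even if it quickly rebinds, it leaves a slip, and her slips are far larger than her localization error. She already ends each event at that point.

Her analysis should therefore go ahead as it stands. For complete events, the mean attachment time τ is the average retained plateau duration minus the cutoff, and the detachment rate near stall is 1/τ. Her bootstrap supplies the interval. Dividing by a free-cargo factor would wrongly shorten the result.

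She should state her slip threshold in the methods, since movements below it cannot be counted, and report the value she obtained.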